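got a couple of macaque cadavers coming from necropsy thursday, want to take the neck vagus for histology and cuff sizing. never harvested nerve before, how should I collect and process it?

Measure the nerve fresh for cuff sizing, then fix it for histology, since paraffin processing shrinks it appreciably. Ask necropsy to refrigerate rather than freeze the bodies and leave the necks intact, and collect within hours if possible. Macaque tissue can carry B virus, so arrange PPE, eye protection and the exposure procedure with biosafety beforehand.

With the animal supine, make a midline incision, retract the sternomastoid and open the carotid sheath. The vagus lies between and behind the carotid and internal jugular. Trace it up to the nodose ganglion to distinguish it from the sympathetic trunk. In macaques the trunk usually runs alongside the vagus and sometimes merges with it, so follow both under magnification, and suspect fusion if you find only one nerve.

Before cutting, photograph the vagus with a scale and record its branches and usable length. Measure width and thickness at three levels around the cuff site, or wrap a suture around it for circumference. Exclude the trunk, which would inflate your cuff size. Leave any fused stretch intact, label it, and check on sections how much is vagus. A cuff bore about 1.2 to 1.5 times the nerve diameter allows for swelling.

Take 3 to 4 cm per side, handling only the ends, and tag the cranial end. Pin it straight on cork, submerged in 20 volumes of 10% neutral buffered formalin for 24 to 48 hours. Request 5 µm paraffin cross sections with H&E and trichrome.

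For myelin measurements, put a fresh 2 to 3 mm piece in buffered 2.5% glutaraldehyde for osmium and resin processing. Practice on one side first, with labeled pots ready.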